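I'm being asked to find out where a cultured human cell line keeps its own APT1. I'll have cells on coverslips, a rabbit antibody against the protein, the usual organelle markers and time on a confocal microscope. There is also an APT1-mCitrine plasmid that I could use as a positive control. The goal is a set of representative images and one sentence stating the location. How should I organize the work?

The natural first move is to fix, permeabilize with Triton and adjust the antibody until the picture resembles the plasmid control. That would have me chasing an artifact. C-terminal mCitrine causes a Golgi and plasma membrane pattern, while untagged and myc-tagged APT1 appear mainly mitochondrial. Routine staining can also miss the endogenous protein altogether. In fixed human lines, retrieval with SDS and heat can reveal it, mainly at mitochondria. Findings aren't uniform across labs, so my own cells must choose the method.

I need four sets of coverslips, with control and APT1-depleted cells for each treatment. All get 3% paraformaldehyde at 37°C for 20 minutes, then 50 mM ammonium chloride for 10 minutes, with three PBS washes after each solution.

The routine pair spends 5 minutes in 0.1% Triton X-100. The retrieval pair spends 30 minutes in pH 9.0 buffer containing 5% SDS, 10 mM Tris base and 1 mM EDTA, with room temperature as my starting choice. I then heat that plate for 5 minutes at 95°C, keeping the coverslips under the liquid.

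Everything is washed three times and left overnight in PBS with 0.5% BSA. Next morning I apply rabbit anti-APT1 (1:500 for Abcam 91606) and mouse anti-TOM20 for 30 minutes at room temperature. I wash three times, apply secondaries for another 30 minutes at room temperature, wash three times again and mount.

At the microscope, the question is which treatment gives staining that is present in controls and gone after depletion. If Triton does, I keep it. If retrieval alone does, I switch. Two specific but conflicting patterns would send me to fractionation. No specific pattern would mean confirming expression and depletion by blot before changing antibody.

I'll leave the plasmid in the freezer and base my sentence on where the depletion-sensitive signal lies relative to TOM20.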